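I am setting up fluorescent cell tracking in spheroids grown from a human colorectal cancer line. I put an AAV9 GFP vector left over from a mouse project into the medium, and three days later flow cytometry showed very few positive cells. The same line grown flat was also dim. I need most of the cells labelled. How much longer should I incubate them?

Compare capsids before committing to a longer wait. AAV9 often disappoints in a dish, and your dim flat cultures suggest that access to the spheroid interior is not the only obstacle.

My first candidate would be AAV6. In human renal epithelial cultures, it can label nearly everything within three days while AAV2 and AAV9 miss most cells, and it can also work well in tumour spheroids. That is only indirect support for your line. Rankings change with tissue and route, and AAV2 can be better for retinal ganglion cells in animals.

Get one reporter cassette in AAV6, AAV2 and AAV9. Count dissociated sibling spheroids and a spare flat well, then add 100,000 vector genomes per cell to each format, leaving some wells untreated. At 72 hours, use those wells to set your gate and score live single cells. Inspect spheroid centres in sections as well.

Take the best capsid forward at the lowest dose that permits tracking and preserves viability. If flat cultures become bright while centres stay dark, investigate penetration next.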